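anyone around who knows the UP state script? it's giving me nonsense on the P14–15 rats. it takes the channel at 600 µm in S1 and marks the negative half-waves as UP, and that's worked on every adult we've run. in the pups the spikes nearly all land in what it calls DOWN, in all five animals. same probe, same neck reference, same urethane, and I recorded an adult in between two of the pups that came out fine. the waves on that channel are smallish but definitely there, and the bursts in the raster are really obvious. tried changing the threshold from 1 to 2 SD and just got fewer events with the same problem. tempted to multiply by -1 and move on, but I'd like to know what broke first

Probably nothing broke, and 600 µm is just on the superficial side of the polarity reversal in your pups. UP states are negative in deep cortex and positive near the surface. The crossover is around 400 µm in adult S1 but roughly 750 to 900 µm at this age, because middle-layer synaptic currents are still weak and layer VI dominates. Pup waves are also smaller, especially near the crossover. The good adult in between argues against wiring, and changing the threshold can't fix a sign.

To check, average the LFP on every channel around burst onsets and plot it by depth. I'd expect positive at 600 µm, turning gradually negative further down. If so, give the script the channel with the biggest negative deflection, chosen per animal and probably in layer VI, around 1,500 µm. If the flip is there but the spiking layers also look oddly deep on the probe, check your zero, since dimpling or surface fluid can leave it shallower than you think. If it never flips, the probe may not reach far enough, that pup may have only a faint reversal, or the reference may be contributing. Subtracting a superficial channel from the deepest one removes the reference.

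I wouldn't multiply by -1, because a channel near the reversal gives unreliable onsets. With bursts that clear, you can instead detect UP states from pooled spikes, smoothed over 20 to 30 ms, ignoring states shorter than about 50 to 100 ms. Either way, have the script warn whenever firing is higher in DOWN than UP.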